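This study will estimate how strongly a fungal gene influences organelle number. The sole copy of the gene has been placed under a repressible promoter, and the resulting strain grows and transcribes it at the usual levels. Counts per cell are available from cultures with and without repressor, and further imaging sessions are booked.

The reference will be wild type, because replacing a promoter can impair function despite normal growth and transcription, and a within-strain comparison would miss that loss. We will count organelles in the parent, the conditional strain and a native-promoter add-back in parallel, each with and without repressor. We will report untreated/wild type, repressed/untreated and their product, the total effect, adjusted for any response of the parent to repressor. A baseline defect that the add-back reverses will be attributed to the gene. The within-strain ratio will suffice only if the baseline's confidence interval excludes a meaningful departure from 1.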